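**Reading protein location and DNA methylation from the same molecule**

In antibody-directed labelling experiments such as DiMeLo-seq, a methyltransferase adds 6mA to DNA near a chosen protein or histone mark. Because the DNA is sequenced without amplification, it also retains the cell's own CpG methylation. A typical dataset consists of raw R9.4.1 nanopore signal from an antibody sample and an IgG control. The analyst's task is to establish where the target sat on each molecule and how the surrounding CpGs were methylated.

A quick map made with Megalodon's all-context model would have its least reliable CpG calls exactly where the target sat. Although the model reports both marks, nearby 6mA changes the current, and on heavily labelled DNA its CpG calls can be little better than guesses. Genome-wide agreement may still look good because most DNA carries little label.

The remedy is to give CpG calling to Nanopolish or nanoHiMe. Both use hidden Markov models and remain accurate beside 6mA, and modelling the adenine mark explicitly adds almost nothing.

1. **Prepare the reads.** Use Guppy's standard high-accuracy model for basecalling and minimap2 for alignment.
2. **Score CpGs.** Run `nanopolish index` and then `nanopolish call-methylation`, or run nanoHiMe. The output is a log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)].
3. **Classify them.** Accept LLR ≥ 1.5 as methylated and LLR ≤ −1.5 as unmethylated. Omit intermediate values from both numerator and denominator. CpGs lying close together receive one shared call.
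4. **Score 6mA separately.** Use windows near 50 bp, as accuracy falls in shorter ones. The preferred tool is nanoHiMe, though it cannot resolve single adenines. Averaging Megalodon's adenine probabilities within each window is also acceptable.
5. **Tune the 6mA cutoff.** For nanoHiMe, an LLR of 32 is a strict first setting. Across a range of cutoffs, divide the fraction of positive windows within peaks in the antibody sample by that in IgG, and weigh this ratio against sensitivity.
6. **Combine the marks.** Pair calls by read identifier and position.
7. **Verify.** Calculate correlations and mean signed differences against bisulfite data, treating labelled and unlabelled domains separately. Expect weaker correlations at low coverage.

This advice rests on limited evidence from nanoHiMe's developers concerning one Megalodon model. It does not extend to R10, Dorado, Remora or CpG-specific neural models. To assess another caller, sequence amplified DNA that is untreated or treated with M.SssI, Hia5 or both, and see whether 6mA reduces CpG accuracy.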